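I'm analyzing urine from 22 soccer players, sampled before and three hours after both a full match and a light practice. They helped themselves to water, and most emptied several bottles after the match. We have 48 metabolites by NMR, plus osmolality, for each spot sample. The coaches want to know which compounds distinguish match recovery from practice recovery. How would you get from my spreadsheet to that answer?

Start with the watery post-match samples. Check that their fitted peaks are real, and count readings below the quantification limit for each session and time. Compare a metabolite only where it remains measurable, and treat nondetects as censored.

Next, plot raw concentration against osmolality on log-log axes, overall and within those groups. Divide by osmolality where the slope is roughly one, judging by its uncertainty, and assess flat compounds separately without dividing. Otherwise, noise or any steady signal will look four times higher in urine four times as dilute, and you will credit the match for what the water did.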